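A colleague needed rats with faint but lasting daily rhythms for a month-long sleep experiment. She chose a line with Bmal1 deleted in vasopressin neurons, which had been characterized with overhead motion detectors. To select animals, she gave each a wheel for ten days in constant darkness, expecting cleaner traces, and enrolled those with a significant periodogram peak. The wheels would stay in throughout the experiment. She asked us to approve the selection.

Ten days cannot establish that these rhythms last. Mice with this deletion generally stay weakly rhythmic on motion detectors, yet most lose their running rhythm after 10–20 days of darkness, so a wheel cannot be counted on to help. Findings vary among laboratories and may not extend to rats, so she should check her line. Record about four weeks, with motion detectors alongside wheels and ideally a wheel-free group. Run chi-square periodograms separately on each rat's first and final weeks, controls included, and judge persistence from the final week in the intended housing.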